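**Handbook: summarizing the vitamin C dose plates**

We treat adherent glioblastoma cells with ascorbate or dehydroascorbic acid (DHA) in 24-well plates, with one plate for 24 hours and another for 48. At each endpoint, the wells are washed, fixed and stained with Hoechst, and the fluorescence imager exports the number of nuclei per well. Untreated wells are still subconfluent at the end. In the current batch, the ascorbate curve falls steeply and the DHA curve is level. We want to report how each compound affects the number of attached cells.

A level DHA curve needs a second readout when it comes from the esterase substrate 4-methylumbelliferyl heptanoate (MUH). That signal represents cell number only while activity per cell stays constant, and it can remain near control in DHA-treated wells that hold fewer cells. Our exported values are counts of nuclei, so esterase activity plays no part in them. Analyze the plates as usual, with no added protein stain.

1. **Look over a few images from each condition.** Check focus and confirm that the software outlines individual nuclei, because debris and merged objects are the ordinary sources of counting error.

2. **Average the untreated wells on each plate.** Controls keep growing between the two endpoints, so each plate needs its own reference.

3. **Calculate 100 × treated count / mean untreated count for every well.** This places both compounds on the same scale and allows for differences in seeding between runs.

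4. **Average replicate wells within a run, then summarize across independent runs.** Wells seeded from one suspension share a history, and treating them as independent would overstate precision.

5. **Plot percent of control against dose, with confidence intervals.** Keep 24 and 48 hours separate so that a late response remains visible. The intervals show how large a reduction the data could still allow.

6. **Fit a dose-response curve where there is a response.** Estimate the ascorbate concentration that halves the count if the doses span that point. A level DHA curve gives no such estimate, so state the highest dose tested.

7. **Report the result as measured.** Ascorbate reduced attached cell number, while DHA caused no detectable reduction in these cells at these doses and times. Use the words "cell number," because an endpoint count does not distinguish death from slower division.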